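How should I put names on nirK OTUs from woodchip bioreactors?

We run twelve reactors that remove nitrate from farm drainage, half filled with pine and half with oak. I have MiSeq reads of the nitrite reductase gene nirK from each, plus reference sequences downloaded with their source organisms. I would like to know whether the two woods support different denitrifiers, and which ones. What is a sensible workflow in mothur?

Most people would first train the naive Bayesian classifier on the source organisms' lineages. But nirK has moved between lineages, so similar copies carry unrelated names. Bootstrap votes scatter, and many OTUs can stall at Bacteria.

The most useful change is to relabel your references. Place each gene copy on a protein tree with members of published clades, marking doubtful placements as unassigned. Keep environmental clones that fall inside clades, and pad their missing ranks. Then prefix every rank:

`CladeX_Bacteria;CladeX_Phylum;CladeX_Class;CladeX_Order;CladeX_Family;CladeX_Genus;`

Votes can now collect on a clade even when the phylum is uncertain. Run classify.seqs on your OTU representatives, starting at a permissive bootstrap cutoff of 50, and report the clade with the deepest supported taxon.

Build those OTUs with OptiClust at 97%, since greedy clustering can swallow distinct sequences, coarsen names and hide a pine versus oak difference. Test the full table across about ten rarefactions.

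More names need not mean correct names, and accuracy is not established. Measure errors on held-out references, adjust the cutoff accordingly, and confirm important OTUs on the tree.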